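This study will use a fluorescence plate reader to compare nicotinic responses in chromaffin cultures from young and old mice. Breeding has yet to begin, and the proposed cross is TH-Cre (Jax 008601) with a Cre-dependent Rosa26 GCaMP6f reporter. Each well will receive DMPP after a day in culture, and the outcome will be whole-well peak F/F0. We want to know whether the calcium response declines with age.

TH-Cre labels chromaffin cultures patchily, and under the microscope barely fluorescent cells give DMPP ratios seven- to eightfold smaller than bright cells, with similar timing. The effect on whole-well readings is unproven, but uneven labeling could mimic an age difference.

We will therefore breed with Sox10-Cre (Jax 25807), which gives complete labeling and consistently large single-cell responses. We will confirm coverage at both ages by GFP and tyrosine hydroxylase staining. Before attributing any dim well's small ratio to calcium, we will check its indicator level with ionomycin and high calcium, subtracting reporter-negative wells.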